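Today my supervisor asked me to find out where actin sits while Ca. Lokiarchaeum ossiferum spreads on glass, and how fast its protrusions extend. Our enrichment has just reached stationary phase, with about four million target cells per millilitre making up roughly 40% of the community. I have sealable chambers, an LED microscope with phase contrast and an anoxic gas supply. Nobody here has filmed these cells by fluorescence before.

Actin movies of an organism without genetic tools come from a dye that enters cells and binds filaments. What I see therefore depends on whether it labels this divergent actin and how much it disturbs it.

Probe choice matters most, and eukaryotic performance would mislead me. SiR-actin and FastAct_X are very faint here, whereas original FastAct shows cell bodies and active protrusions. That ranking is qualitative, and whether affinity or uptake explains it is unsettled.

1. I will get SPY650-FastAct, checking that the name has no X.
2. I need a late exponential or stationary culture above a million target cells per millilitre and 20% abundance. Ours qualifies.
3. I will reserve an unstained aliquot and dilute the stock 1:1,000 straight into another. Both get sealed anaerobically in bare glass chambers, since poly-L-lysine slows protrusions and migration.
4. I will wait a minimum of three hours. These are working conditions rather than optima, but shorter mammalian timings have not been validated.
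5. I will film near 22 °C under anoxic gas, taking 50 ms exposures at 640 nm every 10–30 seconds. The unstained chamber gets phase contrast.
6. After aligning movies on the cell body, I will draw kymographs along protrusions and divide length change by elapsed time.
7. I will report native speed from unstained cells only, because I expect the dye to cost about half the speed. That estimate is thinly supported, so I will also give my own ratio of stained to unstained speed.
8. For specificity, I will check that bacterial partners and unstained cells are dark, then treat separate aliquots with swinholide A. About 50 ng/ml should halt extension and migration, and 100–250 ng/ml should dim the signal without erasing it. I will skip cytochalasin B, which does little here even at high doses.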